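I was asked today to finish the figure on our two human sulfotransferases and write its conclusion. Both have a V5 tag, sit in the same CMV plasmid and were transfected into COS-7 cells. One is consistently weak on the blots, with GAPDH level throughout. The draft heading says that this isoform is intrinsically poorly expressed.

I can't justify “intrinsically” from one plasmid. The same vector can treat two similar coding sequences very differently, and even a striking gap may close elsewhere. More replicates wouldn't expose that.

I'll reclone both isoforms into a backbone with another 5′ untranslated region, keeping V5 and the Kozak sequences, then run old and new constructs together. What matters is whether the weak-to-strong ratio, corrected for GAPDH, changes between vectors. If it approaches one, that heading goes. Meanwhile, I'll name the vector and cells and claim only lower accumulation under those conditions.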